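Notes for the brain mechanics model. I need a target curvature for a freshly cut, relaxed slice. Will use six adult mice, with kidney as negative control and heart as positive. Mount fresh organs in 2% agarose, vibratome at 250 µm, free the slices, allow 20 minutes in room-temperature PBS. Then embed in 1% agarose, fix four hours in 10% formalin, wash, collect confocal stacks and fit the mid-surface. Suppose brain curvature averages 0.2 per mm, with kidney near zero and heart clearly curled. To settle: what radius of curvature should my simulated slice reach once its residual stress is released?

The simulated slice should relax to a radius of about 5 mm, since R = 1/κ = 1/(0.2 per mm). I will extract curvature from the simulated mid-surface using the same definition as in the confocal fit. For a 250 µm slice, this bend corresponds to a strain difference of about 5% between the two faces.

Could formalin have changed the shape before I measured it? It would have to bend or flatten the slices substantially, but they take their shape while fresh and are held in agarose before they meet fixative. Formalin reaches both faces of such a thin slice at nearly the same time, and uniform shrinkage of roughly a few percent would move the radius by only 0.1 to 0.2 mm. The controls agree, because general warping would have bent the kidney and general flattening would have straightened the heart.

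I will use 5 mm as the target, with the spread among the six mice setting the tolerance.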